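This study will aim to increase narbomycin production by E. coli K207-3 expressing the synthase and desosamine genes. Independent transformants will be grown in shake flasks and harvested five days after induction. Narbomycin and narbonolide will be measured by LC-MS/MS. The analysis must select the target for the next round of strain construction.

The primary measure will be summed molar narbomycin and narbonolide relative to an identically selected empty-vector control, with separate calibrations and checks of recovery and density. Percentage conversion will be secondary, because it can remain complete through a roughly thirtyfold loss of output.

Uniformly poor production, or matching totals with full conversion, will direct work to the synthase. Matching totals with residual narbonolide will direct it to glycosylation. A large deficit will trigger deletion of the host TDP-sugar genes rmlC, wecD, wecE, vioA and vioB, which increases titre over tenfold. We will retain the mutant if it outproduces its parent.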